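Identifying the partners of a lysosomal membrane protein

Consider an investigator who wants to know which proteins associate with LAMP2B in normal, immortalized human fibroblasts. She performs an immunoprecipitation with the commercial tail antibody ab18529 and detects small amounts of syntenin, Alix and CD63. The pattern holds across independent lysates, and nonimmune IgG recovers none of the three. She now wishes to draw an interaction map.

A pulldown reports the partners of everything the antibody captures. With ab18529, that can include substantial LAMP2A, an isoform associated with CD63 and Alix. Faint bands may therefore be reproducible and antibody-dependent without involving LAMP2B.

Because this behavior is documented only narrowly, each lot should be tested by immunoblotting its eluate with the LAMP2A antibody ab18528. A positive result calls for another pulldown after selective disruption of exon 9A, with inputs confirming that LAMP2B and the candidates are still expressed. Only partners retained without LAMP2A, and lost without LAMP2B, belong on the map.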